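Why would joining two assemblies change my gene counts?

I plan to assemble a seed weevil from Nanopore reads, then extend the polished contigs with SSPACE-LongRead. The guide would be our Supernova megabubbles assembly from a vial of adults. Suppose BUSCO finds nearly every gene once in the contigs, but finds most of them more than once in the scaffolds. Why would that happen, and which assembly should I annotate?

Best answer: That tool and type of guide are known to create false duplicates from clean contigs in one weevil species, inflating both length and gene counts. Starting from Nanopore reads gives you no reason to expect protection.

Megabubbles puts alternative haplotypes in the same file. The scaffolder probably installs them as separate loci, though it remains possible that the combining step makes copies even from a clean guide.

Map reads back to your contigs, where each suspect gene occurs once. Genes at about twice the depth of single-copy genes have support as real duplicates, so keep those. Ordinary depth means the extra copies are false, without telling you how they got there.

If they are false, drop those scaffolds. Assemble linked reads from one adult, export with pseudohap2, and take one pseudo-haplotype as the reference itself. Inspect it for duplicated BUSCOs, half-depth regions and length above a k-mer estimate from that adult. Where these point to leftover alleles, run Purge Haplotigs and measure again. Annotate the version that passes, and repeat the checks after any later scaffolding.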